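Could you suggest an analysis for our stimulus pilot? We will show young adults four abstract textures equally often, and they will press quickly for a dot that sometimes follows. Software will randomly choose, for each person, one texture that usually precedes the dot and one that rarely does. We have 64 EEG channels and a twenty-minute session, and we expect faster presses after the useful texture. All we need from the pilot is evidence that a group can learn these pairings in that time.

The ordinary high-minus-low subtraction suits your purpose.

More work would be needed to claim that the P300 measured knowledge separately from performance. In young adults who can name the predictor, the enhancement can become undetectable in trials matched on response time, while a similar one separates fast from slow trials. That varies between laboratories, so such a claim calls for checking both comparisons locally.

You only need evidence that the group learned. Your textures are equally frequent and randomly assigned, so a reliable difference between them has to come from experience with the pairings. It counts whether it reflects knowing them or acting on them, and matching would just cost you trials.

Decide in advance which late blocks to analyse. For each person, average parieto-occipital amplitude 300–600 ms after each of the two textures, and subtract the low-probability value from the high-probability one. Test those differences against zero across the group and give a confidence interval. A null result leaves learning possible. If the difference is reliably positive, report that the group learned and adopt the textures.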